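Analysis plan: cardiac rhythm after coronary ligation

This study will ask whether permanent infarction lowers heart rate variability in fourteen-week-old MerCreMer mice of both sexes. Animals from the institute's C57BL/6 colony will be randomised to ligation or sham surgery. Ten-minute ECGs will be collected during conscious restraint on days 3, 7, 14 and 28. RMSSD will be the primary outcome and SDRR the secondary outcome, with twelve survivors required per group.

Strain will be settled before main enrolment, because the default colony risks a null result despite substantial infarction. Restrained C57BL/6 MerCreMer mice show little change in either outcome, whereas their C57BL/6 × 129/Sv hybrids fall approximately 60–80% below unoperated controls. As laboratories differ in their results, a local comparison will come first.

A blinded analyst will calculate both indices from day 7 recordings in an adequately sized preliminary set of shams and mice with confirmed infarcts. Log-transformed values will be compared to give infarct-to-sham ratios with 95% confidence intervals. An RMSSD interval wholly below one will count as a clear fall and retain C57BL/6.

Otherwise, the comparison will be piloted in C57BL/6 × 129 F1 hybrids. High baseline variability will not qualify them. Because about half die after infarction, a hybrid main cohort would require 24–30 ligations.

The main analysis will model log RMSSD by surgery, day, their interaction and sex, with a random intercept per mouse. Enrolment will open in the strain that meets the criterion with acceptable survival.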